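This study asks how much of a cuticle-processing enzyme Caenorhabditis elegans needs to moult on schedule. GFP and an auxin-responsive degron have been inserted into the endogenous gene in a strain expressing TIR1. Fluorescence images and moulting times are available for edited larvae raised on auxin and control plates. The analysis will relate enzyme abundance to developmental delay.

The reference will be the unedited TIR1 parent, because insertion alone may shift abundance, and a steep fall from a raised baseline could leave nearly normal levels. GFP cannot reveal this, since the parent has none.

We will score moulting and quantify native enzyme peptides by mass spectrometry in both strains, with and without auxin, at matched stages. We will report untreated edited over untreated parent (B), treated over untreated edited (r), and W = B × r, each with confidence intervals. Timely moulting with W near one will be considered uninformative about how little enzyme suffices.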